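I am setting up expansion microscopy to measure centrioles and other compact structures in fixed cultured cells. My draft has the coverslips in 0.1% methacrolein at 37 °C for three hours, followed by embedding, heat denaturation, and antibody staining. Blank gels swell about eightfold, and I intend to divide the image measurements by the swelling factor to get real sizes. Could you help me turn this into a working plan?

As drafted, your experiment would report centrioles about 40% too narrow. Three hours of methacrolein holds them to roughly fivefold expansion, probably through overfixation, while you would still be dividing by eight.

Cut that incubation to 7–10 minutes at the same concentration and temperature. Time it closely, because even 20 minutes costs around 15% of the diameter, and three minutes is too brief. Draw off the reagent promptly, wash two or three times in PBS for 5 minutes each, and only then embed. Denature for 1.5 hours at 85 °C in 200 mM SDS, 200 mM NaCl, and 50 mM Tris at pH 6.8.

After staining and re-expansion, average about 20 end-on rings and divide by an independently known native diameter for that marker. The answer should agree with your gel's swelling. If it does not, try anchoring for 3, 7, 10, and 20 minutes, then tune denaturation until they agree. Support for this timing is limited and comes from centrioles, so calibrate your other structures separately.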